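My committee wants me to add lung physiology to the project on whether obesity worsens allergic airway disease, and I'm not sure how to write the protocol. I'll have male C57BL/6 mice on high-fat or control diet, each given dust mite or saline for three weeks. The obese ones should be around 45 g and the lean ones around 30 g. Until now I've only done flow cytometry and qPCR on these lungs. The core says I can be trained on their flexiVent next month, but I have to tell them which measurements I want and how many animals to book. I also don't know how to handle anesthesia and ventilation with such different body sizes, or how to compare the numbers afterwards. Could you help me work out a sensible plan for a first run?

Book 40 mice (ten per group), plus two lean and two obese for training, and ask for baseline mechanics, partial and full-range pressure-volume loops and a methacholine dose response. Treat this run as an estimate of the diet by allergen interaction, which may need more animals to confirm.

1. Measure 24 hours after the last challenge, eight mice daily, two per group, with staggered dosing.
2. Start with ketamine/xylazine at 100/10 mg/kg in lean mice. Full weight dosing can overdose obese mice, so agree on roughly 80% with your vet and top up to effect. Paralyze only after confirming surgical anesthesia, and monitor heart rate.
3. Ventilate everyone at about 0.3 mL, 150 breaths/min and PEEP 3 cmH2O, since fat doesn't enlarge lungs. The software scales volumes by weight, so enter 30 g for all.
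4. Give two deep inflations, take triplicate baselines, then nebulize saline and doubling methacholine concentrations from 3 to 100 mg/mL.
5. Finish with terminal oxygen degassing and the full-range loop, which can reveal a dust mite compliance deficit that oscillometry and partial loops miss. Treat it as a pilot, since the effect is uncertain in male or obese C57BL/6. If mechanics don't return to baseline after methacholine in training, use separate mice for it.
6. Make peak resistance across doses your primary outcome, with Rn, G, H and static and full-range compliance secondary. Compare areas under the curve by two-way ANOVA. Use absolute values without dividing by weight, and report baselines, which obesity itself can shift.

You can still collect lavage and tissue afterward, though methacholine, ventilation and degassing may alter gene expression, so don't pool those results with your earlier qPCR.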